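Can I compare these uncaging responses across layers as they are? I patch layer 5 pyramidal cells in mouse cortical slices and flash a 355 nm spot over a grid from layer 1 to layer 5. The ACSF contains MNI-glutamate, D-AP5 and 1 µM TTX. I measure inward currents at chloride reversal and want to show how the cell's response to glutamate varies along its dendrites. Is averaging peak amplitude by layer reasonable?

Yes, go ahead. Uncaging maps read low when they depend on presynaptic firing, because parvalbumin interneurons spike first and can suppress neighboring excitatory cells. Your bath contains TTX, so neither population fires. The currents come from glutamate acting directly on the recorded neuron, and silencing interneurons would reveal no hidden input.

Keep flash energy constant, subtract the baseline, and average the peaks at sites overlying dendrites in each layer. Describe the result as glutamate responsiveness measured at the soma, bearing in mind that distal currents are attenuated.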